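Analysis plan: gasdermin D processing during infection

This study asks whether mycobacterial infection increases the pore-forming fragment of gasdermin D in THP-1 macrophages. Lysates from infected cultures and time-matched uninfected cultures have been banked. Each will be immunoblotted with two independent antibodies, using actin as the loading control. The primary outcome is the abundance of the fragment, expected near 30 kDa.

With mycobacteria in THP-1 cells, that region can hold two bands, and both antibodies may bind both. Summing them would overstate the outcome. Every gel will therefore include THP-1 lysate stimulated with LPS plus nigericin and will resolve differences of 1–2 kDa. Only the band co-migrating with this reference will count. Sparse evidence favors the upper band, so alignment will be checked each time. We will report band/actin relative to uninfected cultures, or alone if those are at background. Any other band will be tabulated as unassigned.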